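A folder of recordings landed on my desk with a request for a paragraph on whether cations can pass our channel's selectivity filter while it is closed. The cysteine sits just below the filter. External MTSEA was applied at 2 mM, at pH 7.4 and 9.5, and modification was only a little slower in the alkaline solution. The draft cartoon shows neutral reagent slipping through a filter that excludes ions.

Modification time constants can have a floor, apparently set by how slowly the protein uncovers the cysteine. Near it, even a tenfold loss of active reagent may cost only about half the rate. So I can't dismiss charged MTSEA because the pH effect is small. Nor should I correct the rates by the thiolate fraction, since chemistry may not be limiting.

Before writing about the filter, I need 0.1 mM recordings at both pH values. Dilution at fixed pH will show whether we are near saturation. The evidence for this behavior is slim, so our site needs its own test. I'll want rundown controls, readings after washout, and cysteine inside to intercept reagent arriving through the membrane.

Then I'll compute charged concentration as total/(1 + 10^(pH − 8.5)), using measured pH, and neutral concentration by subtraction. Each gets a plot of τ against 1/C with the intercept free.

If only the charged form orders all conditions along one rising line, that supports cation entry while closed, and the cartoon must change. If only the neutral form does, the cartoon remains plausible. If neither does, I'll look into thiol ionization, hydrolysis and pH effects on gating first.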